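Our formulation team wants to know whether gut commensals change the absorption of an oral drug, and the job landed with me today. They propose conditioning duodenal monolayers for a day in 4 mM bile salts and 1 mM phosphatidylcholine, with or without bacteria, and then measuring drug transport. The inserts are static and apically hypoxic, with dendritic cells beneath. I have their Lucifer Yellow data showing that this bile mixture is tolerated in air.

Before comparing transport, I need to know that both arms are alive. Tolerance in air does not settle that. Under hypoxia, this bile can destroy sterile monolayers while colonised ones survive, so leakage could masquerade as bacteria reducing absorption. Dropping bile could reverse the artefact by allowing overgrowth.

I'll pilot 0, 2, 4 and 8 mM at the same lipid ratio, sterile and colonised, in the final setup. Alongside live/dead staining, cytokines and viability qPCR, I'll calculate Lucifer Yellow permeability as basal volume × basal concentration / (area × time × apical concentration).

For the colonised model, I'll keep the dose closest to 4 mM that leaves survival and permeability within the replicate range of hypoxic wells given neither addition. A dead sterile partner won't disqualify that dose, but it cannot serve as an absorption reference. Unless some dose preserves both arms, I'll report transport in the intact model and explain that this design cannot isolate the bacterial effect.

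This protection has little evidence behind it, so each donor and community needs that pilot.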